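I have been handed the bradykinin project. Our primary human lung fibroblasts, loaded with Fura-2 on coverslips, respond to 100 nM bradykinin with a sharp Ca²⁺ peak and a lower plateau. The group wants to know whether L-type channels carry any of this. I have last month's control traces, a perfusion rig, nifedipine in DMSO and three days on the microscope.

My instinct is to preincubate with the blocker, but nifedipine can itself raise Ca²⁺ in lung fibroblasts, even at 1 µM. A lifted baseline or depleted stores would pass for inhibition, and a continuing rise could conceal real block. The evidence is thin and the mechanism unsettled, so I need to see what our cells do.

1. I will first look for working channels with 50 mM KCl, replacing equimolar NaCl, since 20 mM may depolarise too little. Bradykinin afterwards will confirm that the cells respond. If only bradykinin works, L-type involvement is unlikely and nifedipine adds little.

2. Otherwise, I will take fresh coverslips and record two drug-free minutes, then five to ten minutes in 1 µM nifedipine, imaging the entire wash-in. This is the stretch that preincubation would hide. Because UV degrades the drug, I will shield the reservoir and take brief ratio pairs every 5–10 seconds. Matched DMSO runs get identical handling.

3. For each cell I will calculate ΔR = R − R₀, where R is the background-corrected 340/380 ratio and R₀ is its pre-drug mean. A real rise should exceed vehicle and baseline noise, with the 340 nm signal climbing as the 380 nm signal falls.

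4. If Ca²⁺ rises, nifedipine cannot answer my question. Subtracting its trace would not undo altered stores or signalling. I would rely on depolarisation and an unrelated blocker, such as diltiazem, also tested alone. Nickel is non-selective and blocks these channels poorly at 10 µM.

5. If the trace stays flat, I will add bradykinin with nifedipine still flowing and compare peak and plateau against same-day vehicle, counting coverslips as replicates.

I will report an L-type contribution only if KCl evokes entry and a blocker that does nothing alone reduces both responses. Failing that, I will explore store-operated and TRP channels by removing and restoring Ca²⁺.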